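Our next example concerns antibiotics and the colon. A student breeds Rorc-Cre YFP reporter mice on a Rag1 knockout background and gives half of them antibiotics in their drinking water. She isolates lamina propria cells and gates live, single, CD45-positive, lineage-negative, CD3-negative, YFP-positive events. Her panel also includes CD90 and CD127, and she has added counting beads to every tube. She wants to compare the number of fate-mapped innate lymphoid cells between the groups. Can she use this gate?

Think about when a gate like this misleads us. In a mouse with T cells, the Rorc reporter labels a huge αβ T cell population. Some of those cells lower CD3 and their receptor together and fall among the ILCs, where they can make up half the events or more. In such animals we stain CD5 separately and exclude the positive cells before reporting anything as an ILC.

Now look at her mice. They lack RAG1, so they cannot rearrange antigen receptor genes and have no mature T cells. The source of that contamination is absent. She does not need a CD5 stain, a correction factor or a new cohort.

She should use the gate as drawn, convert events to cells per colon with her beads, and compare treated with untreated animals, taking each mouse as one replicate. She can call the population fate-mapped ILCs. As always, YFP records a history of Rorc expression, so she would need RORγt staining to say how many are currently ILC3s. For the question she asked, her data are sufficient.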